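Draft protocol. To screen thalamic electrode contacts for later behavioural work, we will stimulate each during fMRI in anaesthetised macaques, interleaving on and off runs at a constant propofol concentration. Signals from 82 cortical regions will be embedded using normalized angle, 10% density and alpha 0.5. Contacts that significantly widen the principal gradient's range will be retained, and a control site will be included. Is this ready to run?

Comments. Drifting anaesthetic depth is adequately handled by the interleaved runs.

However, candidates will be dropped for failing one heavily processed readout. If processing mutes real responses, a screen rejects good candidates, and nobody revisits them to discover the mistake.

Here the processing cuts each region to about eight connections and flattens the affinity matrix, which probably explains why these settings can miss re-expansion during arousing stimulation. You could discard a useful contact. Evidence from a few animals indicates that cosine can detect such re-expansion, and that 50–90% density also helps detect anaesthetic contraction. Little is gained by changing alpha. Amend the protocol as follows.

1. Before viewing any contrasts, designate cosine at 10% density and alpha 0.5 as the screening analysis.
2. Run normalized angle at 10%, 50% and 90% density as well.
3. Inspect every affinity graph for disconnected pieces, and raise density across all runs if you find any.
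4. Compare on with off under matching settings, tabulating standardized effects for every variant, including at the control site.
5. Check agreement in direction, and reject no contact solely on a null result from the defaults.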